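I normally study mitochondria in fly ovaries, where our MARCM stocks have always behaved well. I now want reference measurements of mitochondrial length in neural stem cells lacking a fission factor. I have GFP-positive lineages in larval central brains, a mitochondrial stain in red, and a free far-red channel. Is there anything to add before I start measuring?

Use that free channel to stain for the fission factor, and genotype each clone blind to mitochondrial shape. Central brain neuroblasts can heritably silence intact tub-GAL80, so some green lineages are still heterozygous and would pull your measurements toward normal. Good behavior in ovaries cannot rule this out. Measure only confirmed mutants, including any that look normal, and report how many clones failed. Because the rate depends on the insertion, also count neuroblast clones per lobe, including empty lobes, in matched siblings given no heat shock.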